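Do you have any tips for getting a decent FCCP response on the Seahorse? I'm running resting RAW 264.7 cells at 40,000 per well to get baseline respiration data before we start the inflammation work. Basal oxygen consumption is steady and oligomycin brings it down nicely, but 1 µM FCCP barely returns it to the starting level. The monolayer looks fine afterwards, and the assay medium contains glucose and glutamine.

I would add 1 mM sodium pyruvate, if it isn't already in your medium, and titrate the FCCP. Uncoupled mitochondria often need more substrate than glucose and glutamine supply, and FCCP has a narrow optimum, with too much suppressing respiration. Your steady baseline and good oligomycin response suggest that the cells are healthy.

You can test both on one plate. Use XF medium at pH 7.4 with 10 mM glucose and 2 mM glutamine, with and without pyruvate. After your usual oligomycin, inject FCCP to final concentrations of 0.25, 0.5, 1, 1.5, 2 and 3 µM in separate wells, then finish with 0.5 µM each of rotenone and antimycin A. A brief rise that sags over successive readings suggests too much FCCP, whereas a stable response that grows with dose means you had too little. Choose the lowest dose that gives a sustained maximum. Use a fresh aliquot, check that your calculation allows for dilution from the port, and leave out serum and BSA, which bind FCCP.

Include a few wells that get FCCP without oligomycin, because oligomycin pretreatment can lower the apparent maximum. If those respond much better, measure maximal respiration that way in separate wells. If every dose gives a weak or fading response, try BAM15 at roughly 1 to 10 µM, as it usually has a broader working range.

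Your density is reasonable for a 96-well format, but RAW cells can nearly double overnight. Look at the raw oxygen traces, and drop to 20,000 or 30,000 cells if oxygen is running very low during measurements. Use low-passage cultures that have never overgrown, and avoid stray endotoxin, since activated RAW cells make nitric oxide that inhibits respiration.

If the optimised maximum is still only modestly above basal, that may simply be their spare capacity. Expect it to shrink or vanish after overnight LPS, so keep resting controls on every plate once the inflammation work starts.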